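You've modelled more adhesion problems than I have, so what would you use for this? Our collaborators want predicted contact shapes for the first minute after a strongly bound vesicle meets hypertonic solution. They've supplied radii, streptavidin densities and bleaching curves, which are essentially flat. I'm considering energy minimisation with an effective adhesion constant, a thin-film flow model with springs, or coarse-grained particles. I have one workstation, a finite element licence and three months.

I'd use the thin-film model with springs, and let the springs slide. The first minute is probably governed by water entering the gap faster than it drains, raising blisters. Energy minimisation misses that flow, and particles won't reach micrometres and minutes.

Flat bleaching curves only show that bonds barely diffuse at rest. A blister stretches lipid-anchored bonds and drives them toward closer contact far harder than diffusion does, so expect them to move aside intact, leaving dark holes without bright rims.

- In month one, build an axisymmetric model coupling Darcy flow, membrane bending and tension, water permeation and solute transport along the gap. Conserve total bond number, with density following a Boltzmann distribution in stretching energy. Use implicit time stepping and a fine mesh at the rim.
- In month two, move to a two-dimensional contact patch, since axisymmetry turns blisters into rings. Seed it with slight gap height noise.
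- In month three, sweep the uncertain parameters, especially gap permeability, solute diffusivity and the fraction of streptavidin actually bridging, then test against a withheld density. Crowding slows gap transport, so denser bonds should give smaller, more peripheral blisters.

Reasonable starting values are a 5 nm gap, bending rigidity of 20 kT and water permeability of 30 µm/s. Ask now for the osmolyte, step size, mixing time and one movie, since the shock sets the forcing. The force needed to move crowded bonds is uncertain, so check that summed streptavidin intensity in the contact stays constant. Add force-dependent detachment only if it falls beyond photobleaching.

Keep energy minimisation for the initial shape. If the full model stalls, linear stability analysis can still estimate onset and spacing. Promise blister statistics, because exact positions will depend on unmeasured defects.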